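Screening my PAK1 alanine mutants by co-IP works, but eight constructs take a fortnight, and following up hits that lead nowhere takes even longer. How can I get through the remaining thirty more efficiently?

I'd move the screen into a 96-well luminescent pull-down (LUMIER), with a folding control built in, and save co-IP westerns for the best few hits. If your mutants are already tagged, you only need to fuse the partner to NanoLuc. Allow two or three weeks for setup, after which all thirty take about three days per run.

Transfect HEK293T cells in triplicate with about 100 ng total DNA per well. Lyse at 24 to 48 hours in your usual buffer, capture PAK1 on anti-tag plates or magnetic beads, wash quickly and read. Normalise to input luminescence and to captured PAK1, measured by ELISA. Pilot it on your eight finished mutants, with wild type and a no-bait control, aiming for tenfold over background and agreement with the co-IPs.

Dead-end hits are often poorly expressed or misfolded, so run a parallel plate with a partner that binds elsewhere, such as beta-PIX or active Cdc42. Both bind the regulatory region, so kinase domain mutants also need an activity or stability check. Mutations can also release PAK1 autoinhibition and change binding indirectly, which a phospho-Thr423 blot helps flag.

Set your criteria beforehand. I'd pursue mutants with less than half of wild-type binding in two independent runs, but at least 70% of its expression and control binding. Map those onto a structure and start with exposed residues that cluster, since an isolated buried hit is usually a folding problem.

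If washing loses the interaction, NanoBRET in live cells is better, though it means recloning. If you have no luminometer, batch the co-IPs on magnetic beads with a multichannel pipette and read them by dot blot, provided your antibodies are clean. And if the thirty aren't made yet, combine surface neighbours into about ten triple mutants, then split only those that lose binding.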